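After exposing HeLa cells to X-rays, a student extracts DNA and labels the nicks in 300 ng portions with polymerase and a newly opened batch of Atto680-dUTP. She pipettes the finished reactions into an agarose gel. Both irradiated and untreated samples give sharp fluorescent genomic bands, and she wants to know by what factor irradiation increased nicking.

Let untreated DNA yield true signal S and irradiated DNA yield FS. Some Atto680-dUTP batches carry fluorescent impurities that run with genomic DNA, adding B to both sharp bands. Their ratio becomes R = (FS + B)/(S + B), so R − 1 = (F − 1) × S/(S + B).

Any B thus hides part of the increase, and recovering F requires removing it. She should relabel, spin each stopped reaction through a P30 gel-filtration column, and load the flow-through. Once identically purified no-DNA and no-polymerase controls are nearly dark, she can compare background-subtracted signal per microgram recovered.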